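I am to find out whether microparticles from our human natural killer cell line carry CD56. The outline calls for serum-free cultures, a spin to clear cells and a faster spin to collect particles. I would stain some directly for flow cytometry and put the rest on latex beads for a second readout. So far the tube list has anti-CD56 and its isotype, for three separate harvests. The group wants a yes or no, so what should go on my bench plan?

That tube list can't deliver a yes. Pelleted leukocyte particles often exceed isotype with antibodies against unrelated lineages, and even expected markers manage only about twofold at most. The antibodies are probably latching onto particles without needing their antigen. Agreement between my two readouts wouldn't settle it, since wrong-lineage staining happens on beads too.

My priority is to see what anti-CD56 does on particles without CD56. I'll pick two other cell types, confirm that they lack it, and give them the same medium and spins. I won't economise by using one. CD19 antibody leaves platelet particles blank yet stains stromal particles, so a single choice can hide the problem.

For direct staining, I'll use equal amounts of all three preparations and one anti-CD56 concentration. I'll also run the isotype, an antibody-only tube and platelet particles with anti-CD41 as my positive.

For the beads, each antibody first goes on blocked beads with nothing coupled, because I can't assume the block works. A clean result lets me stain after coupling. With stubborn background, I'll try this:

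1. Put 15 µg of particle protein, or 60 µg for the platelet positive, in 100 µl PBS.
2. Add 10 µl of titrated antibody for 15 minutes.
3. Wash at 20,000 × g for an hour at 4°C, and take up the pellet in 1 ml PBS.
4. Add 1 µl of 4 µm aldehyde sulfate beads and rock gently overnight at 4°C.
5. Wash at 300 × g for 10 minutes, then acquire.

Both negatives and antibody alone go through all five steps, as staining first doesn't abolish false positives. The 20,000 × g spin might retain antibody aggregates. I'll look at those controls before altering the wash.

The group gets a yes only if our particles stand above every negative across the three harvests. For anything less, I'll tell them that no specific CD56 staining was detected.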